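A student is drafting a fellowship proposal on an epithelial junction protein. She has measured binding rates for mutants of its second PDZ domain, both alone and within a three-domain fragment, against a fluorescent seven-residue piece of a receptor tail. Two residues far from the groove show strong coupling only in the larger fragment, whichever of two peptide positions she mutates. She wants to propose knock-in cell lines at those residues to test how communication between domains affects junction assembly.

**Question 1. Do her data justify those cell lines?**

They do not yet. Her choice assumes that the adjacent domains create these couplings, but she measured complexes that also contain a clipped tail and a dye. Strong distal couplings can disappear when the tail is extended, leaving the two constructs looking more alike. Recurrence at a second position cannot exclude this, because the same short peptide was used. Nor would a matching affinity for a longer tail, because couplings can change while affinity barely moves.

**Question 2. What should she measure and calculate first?**

Above all, she needs complete cycles in both constructs with a natively extended tail, perhaps fifteen residues long, using identical mutations. The two candidates and a few near-zero controls are enough to start.

She should compare kinetic phases across conditions, since a short labeled peptide may show two conformations where a longer one shows a single phase. Each Kd = koff/kon must use rates from one conformation, which she should identify.

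Coupling is RT ln[(Kp × Kl)/(Kw × Kpl)], where p, l, w and pl denote protein mutant, ligand mutant, wild-type pair and double mutant. She should state that negative means more than additive weakening. For each tail, she then subtracts the isolated coupling from the three-domain coupling, propagates errors and repeats several whole cycles. Gaps under about 0.2–0.3 kcal/mol are unconvincing.

**Question 3. How should the outcome shape the proposal?**

A difference present with both tails supports a role for the adjacent domains and makes a reasonable target. One that vanishes is specific to the short complex, though not proven artifactual. Extension also moves an end label, so separating the causes requires a relocated dye or competition with unlabeled tails of both lengths. Evidence on length effects is narrow, so she cannot predict her outcome. If the deadline comes first, she should name the peptide's length and label in her conclusion and leave the residues unchosen.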